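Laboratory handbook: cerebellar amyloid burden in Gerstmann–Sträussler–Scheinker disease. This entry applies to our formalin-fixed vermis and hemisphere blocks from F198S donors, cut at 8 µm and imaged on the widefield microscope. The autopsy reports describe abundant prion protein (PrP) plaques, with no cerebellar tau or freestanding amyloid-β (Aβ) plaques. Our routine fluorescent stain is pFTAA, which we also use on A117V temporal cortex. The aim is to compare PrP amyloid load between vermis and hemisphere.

Use thioflavin S for these blocks, and measure only cores confirmed as PrP. Both pFTAA and HS-84 can leave F198S cores nonfluorescent while staining rims that are probably Aβ. Thresholding them may lose virtually all core area and give a total that is too high or too low. Neither the autopsy findings nor success with A117V rules this out.

1. Stain adjacent sections from both sites with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. The epitope matters because terminal PrP antibodies miss cores. Omit formic acid retrieval from dye sections, since it can disrupt amyloid.

2. Run our pFTAA-positive A117V cortex in the same batch. It distinguishes an unlabelled core from a staining failure.

3. Identify cores from thioflavin S and PrP before viewing pFTAA, because a dye cannot reveal its own omissions. Record core and rim staining separately.

4. Examine Aβ in every donor, including around Aβ-negative cores, because rims vary between plaques and people. Test fluorescent rings by Aβ double labelling, as their identity is so far inferred from similar staining patterns.

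5. Allow pFTAA as a replacement only if it reproduces the cores from step 3. The evidence against it is qualitative and comes from very little material, so the local comparison matters. Never record a deposit as nonamyloid solely because pFTAA misses it.

6. Check thioflavin masks against both immunostains and delete Aβ rims. Thioflavin S binds both amyloids and can join them into one oversized object.

7. Calculate load at each site as 100 × confirmed core area / sampled tissue area, which allows for unequal sampling.

8. List total PrP-immunopositive area separately, because it includes diffuse deposits. Cores are roughly 30 µm wide, and substituting whole plaques can inflate the area about twentyfold.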